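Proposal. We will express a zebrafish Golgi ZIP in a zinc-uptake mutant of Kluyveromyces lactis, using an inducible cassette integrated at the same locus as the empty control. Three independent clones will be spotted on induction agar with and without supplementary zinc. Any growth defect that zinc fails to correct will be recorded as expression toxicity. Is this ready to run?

Review. Clonal oddities are the usual concern, but three independent integrants at a fixed locus cover that. My difficulty is that the plan tests only one end of a transfer. When a substance passes from one compartment to another, the injury may lie where it arrives, and supplying more will then cure nothing.

Your zinc plate asks whether the Golgi is running short. If the cytosol is overloaded instead, an active transporter will be filed as merely toxic. An ER/Golgi ZIP can impair uptake-deficient baker's yeast, seemingly in just this way, though the evidence is from a single protein and may not extend to Kluyveromyces.

Before running it, add induction plates containing the membrane-permeable chelator TPEN. Try 20 µM, reducing it if the control grows poorly, and look for the ZIP clones to outgrow their own untreated spots. That would support cytosolic zinc excess, whereas decline on zinc could be two separate stresses. If neither treatment has an effect, record transport as unresolved.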